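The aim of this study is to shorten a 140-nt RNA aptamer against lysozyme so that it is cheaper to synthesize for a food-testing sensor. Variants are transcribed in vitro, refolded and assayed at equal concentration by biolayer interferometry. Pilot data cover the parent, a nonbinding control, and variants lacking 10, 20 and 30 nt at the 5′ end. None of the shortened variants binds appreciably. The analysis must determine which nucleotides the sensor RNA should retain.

The customary analysis would declare the 5′ end essential and trim only the other side. We will defer that conclusion, because all three variants may contain a leftover strand from a dispensable stem that mispairs with the binding region. Their agreement cannot distinguish interference from loss of necessary sequence.

We will predict the parent's structure and add variants lacking entire domains, with several start points 5–10 nt apart immediately past each domain. These will be assayed even when longer variants fail.

Retained binding will be calculated from responses as (variant − nonbinder)/(parent − nonbinder). The threshold will be fixed beforehand from replicate controls.

The shortest variant that passes reproducibly will define the boundary, preferably with support from adjacent variants. Longer nonbinders will not overrule it. Trimming will end only when deeper deletions, including the next complete domain, remain negative. We will then map the 3′ end, combine both trims and confirm binding on the sensor.

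Support for this precaution is narrow and comes from cellular RNA measurements. If binding never returns, we will retain the 5′ end.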